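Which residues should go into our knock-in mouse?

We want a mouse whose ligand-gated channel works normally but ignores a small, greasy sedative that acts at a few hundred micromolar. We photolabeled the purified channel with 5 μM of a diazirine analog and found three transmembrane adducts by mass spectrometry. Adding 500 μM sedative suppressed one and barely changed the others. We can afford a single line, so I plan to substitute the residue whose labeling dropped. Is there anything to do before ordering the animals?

Best answer: The usual approach keeps only protected sites, but a real site can stay labeled despite a 100-fold excess of parent. Your mouse could still respond through a pocket you discarded.

In simple competition, the fraction of labeling remaining is (1 + P/Kp)/(1 + P/Kp + L/KL). P and L are the free probe and parent concentrations, and Kp and KL are their dissociation constants. If Kp were 0.5 μM and KL were 250 μM, your conditions would leave 85% of the labeling at a real site. Protection can also fail when both molecules fit in one pocket.

Do the following before choosing an allele.

1. List all confident adducts, and mark regions without peptide coverage as untested.
2. Calculate each peptide's efficiency as labeled peak area divided by labeled plus unlabeled area.
3. Titrate the probe over its active range, perhaps at 3, 10, 30 and 100 μM. Look for early labeling that plateaus. Compare shapes, since heights depend on local chemistry.
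4. Replicate the competition at low probe, and retest resistant sites at the lowest measurable concentration.
5. Rank protected sites labeled at low concentrations first. Put reproducible, unprotected ones labeled at low concentrations second, advancing them with structural, simulation or functional support. Put nonsaturating sites and those needing high concentrations last. Demote any site whose domain can be deleted without losing the drug response.
6. Dock probe and sedative in the conformation the sedative stabilizes. Its pocket may lie one or two helical turns, about 5–11 Å, from the labeled residue.
7. Mutate the pocket lining in cultured cells, measuring baseline function and drug response. If some response survives, revisit the second tier.

Order the mouse once a construct functions normally and has lost the response. Meanwhile, call the other two sites unresolved. They may be probe-specific or nonspecific, and the evidence for missed sites comes from just one protein, so let your cell experiments decide.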